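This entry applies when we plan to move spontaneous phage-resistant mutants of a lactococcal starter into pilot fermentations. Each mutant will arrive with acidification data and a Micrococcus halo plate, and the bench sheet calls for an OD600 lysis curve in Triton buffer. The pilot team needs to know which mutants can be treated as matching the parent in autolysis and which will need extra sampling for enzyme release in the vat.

Compare every mutant with its parent in detergent-free buffer at 37 °C before signing it off. Triton curves and halos can both miss a difference between related lactococci. This has not been established for resistance mutations, so we include the comparison as a precaution.

1. Grow three or more independent cultures per strain to an OD600 of 0.6, so that ordinary variation can be estimated.
2. Wash in 50 mM potassium phosphate, pH 7.0, and resuspend to an OD600 of 0.7, so that all strains start alike.
3. Run each with and without 0.05% Triton at 30 and 37 °C, because either detergent or the cooler incubation may hide a gap.
4. Read every 15 minutes and convert blank-corrected values to percentage lysis, 100 × (1 − ODt/OD0), to allow for starting turbidity.
5. Extend any run in which both strains barely lyse, since flat curves discriminate poorly.
6. Record clear, equal lysis as a match under the conditions tested. Flag any gap beyond culture variation, even in one condition, and book that mutant for extra vat sampling.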